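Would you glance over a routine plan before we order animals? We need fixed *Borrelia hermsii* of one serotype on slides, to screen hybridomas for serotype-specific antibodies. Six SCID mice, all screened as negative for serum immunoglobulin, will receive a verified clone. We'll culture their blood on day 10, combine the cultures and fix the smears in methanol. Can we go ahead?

People usually ask whether SCID mice are leaky, but your immunoglobulin screen covers that.

What the plan leaves open is whether removing a selective pressure preserves uniformity. Selection decides which variants survive, and where they arise spontaneously, they keep arising in its absence. Your clone can switch its Vmp with no antibody present, and combining cultures lets any one mouse put variants on every slide. A truly specific antibody would then leave some cells unstained, and you might reject it as unreliable.

So revise it first, on the assumption that most day-10 cultures will be mixed. This comes from limited work with one strain, and the reason it outruns the switching arithmetic is unknown.

Type a short time course and take the earliest day that gives enough cells. I'd begin with day 3, although its record of undetectable switching belongs to immunocompetent mice. Limit outgrowth and keep the cultures apart. For each, run the vmp expression-locus amplicon, digested and undigested, next to the inoculum's. Once partial digestion is excluded, extra bands or fragments totalling more than the amplicon suggest a mixture. Check the sequencing traces too, and make slides only from cultures that pass.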